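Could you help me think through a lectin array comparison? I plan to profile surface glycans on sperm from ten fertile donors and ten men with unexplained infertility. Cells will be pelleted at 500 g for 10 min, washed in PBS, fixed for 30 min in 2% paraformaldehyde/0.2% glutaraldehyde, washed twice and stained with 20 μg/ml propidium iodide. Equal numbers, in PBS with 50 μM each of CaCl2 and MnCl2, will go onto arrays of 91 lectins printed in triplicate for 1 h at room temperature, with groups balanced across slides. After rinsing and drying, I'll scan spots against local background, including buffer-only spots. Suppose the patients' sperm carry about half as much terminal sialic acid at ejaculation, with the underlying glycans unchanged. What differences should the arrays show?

Your signal counts the sperm that stay on each spot after rinsing, so the question is whether a difference present at ejaculation survives preparation and changes capture.

Fixation could conceivably alter or mask the surface. However, aldehydes react mainly with protein amino groups, and sialic acid, galactose and N-acetylated sugars offer no free amines. Crosslinking may restrict access to some sites, but to erase a twofold difference it would have to hide most of the informative glycans or act very differently in the two groups. Neither is likely with this mild, shared treatment. Residual aldehydes could add some stickiness, but after two washes that should be a modest background in both groups.

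The other consideration is that capture is multivalent. A lectin with abundant ligand may hold nearly as many cells after half its sites disappear, while one near its retention threshold may lose most of them. This could flatten the brightest spots, but hiding the whole effect would require both the sialic acid binders and the lectins recognising newly exposed sugars to be unresponsive, which is unlikely across so broad a panel.

I would therefore expect a reciprocal shift. Patients' sperm should give weaker signals on sialic acid binders, such as SNA and SSA for α2,6 linkages and the Maackia lectins for α2,3, according to which linkages are affected. They should give stronger signals on lectins that prefer uncapped structures, especially ECL for Galβ1,4GlcNAc and PNA for Galβ1,3GalNAc, with possible increases on RCA-I, SBA and WFA. WGA may fall somewhat because it binds sialic acid as well as GlcNAc. Mannose and core fucose binders, such as ConA, GNA and LCA, should change little. The individual changes need not be twofold, and the paired loss of sialic acid binding and gain of galactose binding will be your most convincing evidence.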